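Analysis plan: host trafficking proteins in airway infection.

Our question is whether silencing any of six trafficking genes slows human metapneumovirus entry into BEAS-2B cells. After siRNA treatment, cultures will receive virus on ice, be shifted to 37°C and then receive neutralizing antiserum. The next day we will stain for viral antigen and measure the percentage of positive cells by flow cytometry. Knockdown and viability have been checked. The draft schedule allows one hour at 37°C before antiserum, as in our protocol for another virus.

The warming interval will be set by a pilot curve made with our own virus, cells and antiserum. A cytometer, like a focus count, registers infection that antibody failed to stop, so its timing depends on the stopping procedure too.

The borrowed hour could hide a real delay. Over half of bound infectious metapneumovirus can be beyond antiserum's reach in about ten minutes, so even slowed cultures might catch up within an hour. A fusion or uncoating time is no safe substitute. Astrovirus, for instance, can take nearly three times as long to escape serum as to release its genome, despite being taken up first. Too few systems have been characterized to predict such gaps.

1. We will hold the antiserum lot, dilution, contact time and temperature constant. The inoculum will be low enough that the percentage of positive cells is proportional to dose.
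2. We will confirm that antiserum added before warming reduces infection almost to background. Otherwise, we will check its potency and our cold handling.
3. Cells given control siRNA will be warmed for 0, 5, 10, 20, 30, 60, 120 and 240 minutes, with matching cultures that receive no antiserum.
4. After subtracting the uninfected background, we will calculate escape as percent positive with antiserum divided by percent positive without it.
5. If escape already exceeds 0.5 at five minutes, we will repeat with shorter intervals. If it is still climbing at the end, we will add longer ones. We will then interpolate the time at 0.5.
6. Every knockdown will be tested at that time and normalized to its own antiserum-free cultures.

Reduced escape will mark a candidate for slower entry. Candidates will receive full curves and an antibody-free fusion assay. We will compare fold delays between the assays, without subtracting one half-time from the other.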